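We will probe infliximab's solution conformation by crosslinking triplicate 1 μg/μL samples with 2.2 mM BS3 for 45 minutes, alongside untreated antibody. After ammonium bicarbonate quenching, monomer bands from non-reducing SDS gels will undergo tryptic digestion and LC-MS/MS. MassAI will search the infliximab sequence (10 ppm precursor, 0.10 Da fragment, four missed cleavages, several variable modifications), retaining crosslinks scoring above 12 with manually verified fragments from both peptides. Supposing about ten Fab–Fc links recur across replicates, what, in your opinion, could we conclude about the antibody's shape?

The search settings first catch the eye. Four missed cleavages and several variable modifications generate many candidate peptide pairs, so a precursor match within 10 ppm means little alone. An ordinary modified peptide, or one carrying hydrolysed BS3, could be mistaken for a crosslinked pair.

For that to overturn the result, though, most of the ten links would have to be wrong. False assignments typically have good evidence for one peptide and little for its partner, which is what manual verification of both peptides screens out. Recurrence across replicates argues against noise, and the untreated antibody exposes ordinary peptides that repeatedly mimic a link, since it cannot contain BS3 products. An individual assignment might be mistaken, but provided the signals are absent from that control, I would accept the set as real. Taking the monomer band also means that the links lie within one antibody molecule.

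BS3 mainly joins lysines whose alpha carbons come within roughly 30 Å. You could therefore conclude that infliximab in solution adopts conformations in which a Fab arm lies close to the Fc. Mapping the pairs onto an IgG1 model will show how much bending this requires. Links near the hinge may fit an ordinary Y shape, whereas links from the variable domains to CH2 or CH3 would require an arm to fold back substantially. Because the chains come in identical pairs, measure each link using the closest possible pairing.

The links report proximity accumulated over 45 minutes, so they may come from different molecules in different poses and do not measure how long each pose lasts. I would describe the antibody as able to bring Fab and Fc into close approach, consistent with a flexible hinge that permits compact conformations, and use the ten links to identify the surfaces that come together.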